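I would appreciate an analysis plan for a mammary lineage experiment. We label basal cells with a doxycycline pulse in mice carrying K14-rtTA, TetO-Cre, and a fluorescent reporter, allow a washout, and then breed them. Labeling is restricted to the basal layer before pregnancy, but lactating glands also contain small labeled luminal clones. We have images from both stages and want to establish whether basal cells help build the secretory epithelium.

Start from the working explanation that the driver leaked. It can switch on Cre in luminal cells during pregnancy without doxycycline, and even brief expression marks them permanently. Simply comparing virgin and lactating glands would count all such events as basal ancestry. A longer washout or a negative K14 stain cannot separate the two.

1. Set up the essential control, which is mice carrying every transgene that are never given doxycycline. Match their reproductive stage and parity to the traced animals, and do this for each driver you use. Support for the leak is limited and its mechanism is unresolved, so measure it in your colony.

2. Image both groups identically. For every mouse, divide the number of luminal clones by the amount of epithelium examined. Also record clone sizes and the fraction of luminal cells labeled.

3. Calculate the excess as the induced mean minus the never-induced mean, estimating uncertainty with mice as replicates. Only this excess is attributable to induction. If there is none, the clones give no support for basal origin. If there is one, it could still come from rare luminal cells marked during the pulse.

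4. Inspect the basal cells beside each clone. A lack of labeled neighbors favors recombination within the luminal lineage. Finding them says little if most basal cells are labeled.

5. Test any excess in the opposite direction. Label luminal cells almost completely, for example with K8-rtTA, and follow their labeled fraction through pregnancy, scoring ducts and alveoli separately. Expect it to hold steady in normal glands. If it falls, exclude expansion of luminal cells that escaped labeling before crediting basal cells.

Until the control is scored, report probable doxycycline-independent luminal recombination, with basal origin unestablished. Real conversion does occur in settings such as transplantation or luminal ablation, but these clones alone do not demonstrate it.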